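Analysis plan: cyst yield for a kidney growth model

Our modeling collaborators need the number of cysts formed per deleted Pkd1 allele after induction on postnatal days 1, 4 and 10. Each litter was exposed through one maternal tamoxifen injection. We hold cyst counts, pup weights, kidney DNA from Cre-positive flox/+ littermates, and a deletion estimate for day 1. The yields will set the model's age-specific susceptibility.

Only day 1 has a measured denominator. Extrapolating by weight could overstate day 10 deletion around tenfold, making older kidneys look falsely resistant.

We will therefore assay Pkd1 at all three ages by digital PCR, calculating percent deletion as 200 × (1 − R/R0), with R the copy ratio inside versus outside the floxed region and R0 the wild-type ratio. Because lingering excised circles can lower this estimate, a calibrated recombined-junction assay will verify each age. Day 10 runs will be sized to capture 100 junction positives at 1% deletion or below. Yields will use verified denominators only.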